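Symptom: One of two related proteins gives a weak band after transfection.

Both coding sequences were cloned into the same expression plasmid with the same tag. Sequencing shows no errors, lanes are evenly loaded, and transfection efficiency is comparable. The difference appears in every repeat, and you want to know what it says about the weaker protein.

Possible cause: The backbone may suit one insert much better than the other. This can produce nearly the entire gap while passing every routine control. Its frequency and mechanism are not established.

Check: Before investigating translation or degradation, reclone both inserts into a plasmid with a different 5′ untranslated region, keeping tags and Kozak sequences fixed. Run old and new constructs together from two or more preparations each. Verify with serial lysate dilutions that all bands are quantifiable. Normalize to loading, divide the weak protein's signal by the strong one's within each plasmid, and compare these ratios over repeated experiments.

Interpretation: A ratio that moves indicates dependence on the vector. If levels become similar, neither protein is inherently poorly expressed. A gap that survives makes an intrinsic explanation more credible, so go on to mRNA and turnover assays.

Follow-up: Compare activities at equal measured abundance, whichever plasmids that requires. If you tested only one backbone, identify it and the cells, and say that the result does not establish a difference inherent to the proteins.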